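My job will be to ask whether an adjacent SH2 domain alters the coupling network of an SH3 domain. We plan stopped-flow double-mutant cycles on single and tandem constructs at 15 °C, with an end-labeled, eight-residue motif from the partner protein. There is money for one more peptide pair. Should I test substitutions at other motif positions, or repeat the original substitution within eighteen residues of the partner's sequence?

Either way, I want to assign an effect to one part of an assembly while another part is represented by a tagged fragment. An interaction energy describes everything that is bound together. Using the same fragment throughout need not cancel its influence, because the two assemblies may respond to it differently.

Here I could blame the SH2 domain for couplings that exist only with this particular octamer, and overstate its reach. Testing other positions feels like independent confirmation, but keeps the same ends and the same dye. The evidence for length dependence comes from just one domain, so for our SH3 it is a suspicion to check.

I will buy the longer pair. Strong distal couplings can recur at two positions of a short peptide and still disappear with an extended one that binds about as tightly. I will measure both constructs at both lengths with identical mutations, covering at least the residues I mean to discuss and a few with near-zero coupling. For each length I will subtract single-domain from tandem couplings and propagate the errors. Differences that persist will support an SH2 effect across these ligands, and any that disappear will be reported as specific to the labeled octamer complex.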